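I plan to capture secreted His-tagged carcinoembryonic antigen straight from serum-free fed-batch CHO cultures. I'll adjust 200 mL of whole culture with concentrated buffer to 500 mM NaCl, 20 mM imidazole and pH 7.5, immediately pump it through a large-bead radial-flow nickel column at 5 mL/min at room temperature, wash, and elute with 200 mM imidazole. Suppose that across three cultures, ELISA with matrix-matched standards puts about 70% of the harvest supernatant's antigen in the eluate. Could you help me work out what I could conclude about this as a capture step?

You could conclude that this is a workable capture step at this scale, recovering about 70% of the secreted antigen without prior clarification. Three cultures and matrix-matched standards support that figure.

The salt might seem likely to rupture cells and release proteases and DNA, but hypertonic buffer mainly shrinks them. Loading takes only about 40 minutes, so extensive lysis is unlikely, and the large beads let cells pass through. High salt also weakens nonspecific DNA binding, and this heavily glycosylated antigen is fairly resistant to proteolysis.

Report it as roughly 70% step recovery by ELISA, with the range across cultures. Assaying the flow-through and wash would show where to recover more.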